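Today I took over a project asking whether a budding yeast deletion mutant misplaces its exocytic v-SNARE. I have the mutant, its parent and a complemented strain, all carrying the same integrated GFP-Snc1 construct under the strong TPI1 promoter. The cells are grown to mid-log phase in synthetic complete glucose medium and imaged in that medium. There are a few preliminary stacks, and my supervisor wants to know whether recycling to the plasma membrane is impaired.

The essential step is to compare surface and internal GFP-Snc1 between mutant and parent at matched bud sizes. With normal recycling, I expect a bright bud membrane. A recycling defect should shift signal inside, whereas poor endocytosis should spread it around the surface of both mother and bud.

Is there any reason to change reporters? Snc1 becomes uninformative when it is weakly expressed and the cells are starved in acetate. That situation calls for Snc2 and an integral Golgi marker such as Drs2, since starvation can also dislodge peripheral proteins. My cells express Snc1 strongly and keep growing in glucose throughout, so that problem does not arise. This is the standard recycling assay, and I will use the strains I have.

I will acquire whole-cell stacks from independent cultures with identical, nonsaturating settings. With the genotypes hidden, I will score the fraction of budded cells showing polarized surface signal and measure background-subtracted surface fluorescence as a share of the total. If the mutant holds more Snc1 internally and complementation restores the bud pattern, I will read that as evidence of impaired recycling.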